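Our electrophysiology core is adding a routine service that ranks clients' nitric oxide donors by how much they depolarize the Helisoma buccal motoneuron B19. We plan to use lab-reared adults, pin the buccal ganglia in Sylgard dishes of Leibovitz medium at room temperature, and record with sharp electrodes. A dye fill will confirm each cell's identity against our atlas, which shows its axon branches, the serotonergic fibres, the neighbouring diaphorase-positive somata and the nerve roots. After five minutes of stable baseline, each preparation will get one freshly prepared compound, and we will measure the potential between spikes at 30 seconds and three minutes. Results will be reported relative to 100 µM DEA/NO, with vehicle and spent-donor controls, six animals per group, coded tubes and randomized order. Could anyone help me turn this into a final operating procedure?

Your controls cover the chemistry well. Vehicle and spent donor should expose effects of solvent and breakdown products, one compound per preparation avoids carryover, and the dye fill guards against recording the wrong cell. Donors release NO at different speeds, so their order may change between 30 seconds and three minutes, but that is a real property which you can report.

The assay also assumes that B19 starts with little NO around it, so I would check whether the tissue supplies the very messenger you are adding. Your atlas shows diaphorase-positive somata nearby, and these are probable NO producers. Continuous release from them could keep the pathway almost fully activated, leaving any donor little to add. This is only a possibility, but it would flatten the reference along with the test compounds, and you might wrongly tell clients that their donors are inactive.

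I would write the procedure around isolated B19 neurons, which removes those neighbours while leaving the cell's own response to be measured. Identify each cell in the ganglion, extract it and plate it alone in snail-strength Leibovitz medium. Keep the five-minute baseline, single coded compound, both readings, both controls and six animals per group. Since culturing can change a neuron, confirm that 100 µM DEA/NO reliably depolarizes these cells relative to spent donor before issuing rankings.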